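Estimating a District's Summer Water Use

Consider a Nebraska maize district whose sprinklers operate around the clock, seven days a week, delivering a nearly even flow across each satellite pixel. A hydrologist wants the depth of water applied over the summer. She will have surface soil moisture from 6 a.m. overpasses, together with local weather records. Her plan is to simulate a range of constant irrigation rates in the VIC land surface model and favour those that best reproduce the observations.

Dawn soil moisture reflects when water arrives as well as how much. In VIC simulations, representing morning or twice-weekly pulses as a constant flow raises seasonal estimates by roughly a third to a half. Findings vary among labs, so anyone studying pulsed watering should check by running equal water on both schedules in their own model.

This district, however, receives water evenly through the day and the week. A constant rate already describes its real schedule, leaving no mismatch to correct. The hydrologist should fit constant rates and sum them as planned.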